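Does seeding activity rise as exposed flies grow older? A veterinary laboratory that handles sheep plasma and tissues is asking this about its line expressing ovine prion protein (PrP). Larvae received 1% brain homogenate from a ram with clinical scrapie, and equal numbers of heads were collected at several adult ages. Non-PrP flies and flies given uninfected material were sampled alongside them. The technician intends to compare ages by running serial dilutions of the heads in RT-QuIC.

If wells receive an average of m effective seeds at random, the fraction reacting is p = 1 − exp(−m). Half react when m is about 0.7, so the dilution factor reaching that point is proportional to the starting seed concentration.

This reasoning needs measurable seeding. Had the larvae eaten plasma, heads could stay negative despite infection in the donor, and PrP-dependent climbing loss would be the readout. Their meal was a substantial dose of brain, so titration is appropriate. Estimate each age's half-positive dilution, check that controls remain negative, and compare the log titres.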